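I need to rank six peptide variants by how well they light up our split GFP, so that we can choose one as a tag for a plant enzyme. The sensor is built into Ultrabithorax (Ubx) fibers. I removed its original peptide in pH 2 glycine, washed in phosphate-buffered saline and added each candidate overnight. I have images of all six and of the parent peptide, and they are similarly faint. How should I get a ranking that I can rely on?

The usual approach is to subtract the blank and sort by brightness, but that assumes the peptides could reach their binding sites. Even your parent peptide failed, so you would mostly be sorting noise. Ubx carries positive charge, and the opening left in GFP is lined with negative charge. At the salt level of ordinary saline, they probably pair up after the acid step and close the site to every candidate.

Restore the parent's response first, chiefly by stripping and refolding in 1.0–1.25 M NaCl.

1. Select unused fibers of 10–20 µm. If possible, make them with 10% sensor fusion and 90% unmodified Ubx to reduce background.
2. Remove the old peptide with 100 mM glycine-HCl, pH 2.0, containing 1.25 M NaCl.
3. Give three washes in 100 mM sodium phosphate, pH 8.0, still containing 1.25 M NaCl. Do not go back to saline here, because this is when the attraction develops.
4. Add 120 µM parent peptide in 100 mM sodium phosphate with 0.5 M NaCl, pH 8.0, and wait overnight at 25°C. Set aside peptide-free fibers too.
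5. Correct green fluorescence for diameter and Ubx's blue signal, then divide by the value for untreated fibers.
6. Look for a parent signal around three times the blank. If it falls short, try preparation salt from 0.5 to 1.5 M at 0.25 M intervals and take the highest ratio. Too little leaves everything faint. At 1.5 M, old peptide may stay trapped and make poor candidates look good.
7. Prepare replicate fibers identically for all six variants, and score each as (variant − blank) / (parent − blank).

This score ranks brightness at one concentration, so use titrations if you also need affinity. The salt range comes from a single sensor with few replicates, and the sticking has not been observed directly. Include the parent and blank in every batch to confirm that the fibers respond.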